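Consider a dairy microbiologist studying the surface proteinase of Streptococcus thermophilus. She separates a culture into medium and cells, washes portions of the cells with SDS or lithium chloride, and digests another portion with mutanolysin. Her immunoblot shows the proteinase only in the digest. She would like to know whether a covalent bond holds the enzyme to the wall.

Her blot establishes only tight association. Some non-covalent interactions survive both washes, and dissolving the wall liberates bound or trapped proteins too, so even cells without sortase can yield this result. She should repeat the fractionation beside a sorting-motif mutant or a strain lacking all sortases, loading equal cell equivalents. If the mutation shifts proteinase into the medium or washes, she can report motif-dependent or sortase-dependent anchoring. If nothing shifts, the question remains open. Direct demonstration of the bond requires chemical evidence, such as identifying the peptidoglycan-linked peptide by mass spectrometry.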